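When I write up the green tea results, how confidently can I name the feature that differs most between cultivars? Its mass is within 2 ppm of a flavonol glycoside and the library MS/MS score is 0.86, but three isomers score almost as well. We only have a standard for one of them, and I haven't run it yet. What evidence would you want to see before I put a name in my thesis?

For now, I'd call it a putative flavonol glycoside, isomer unresolved, which is level 3 on the MSI or Schymanski scale. Accurate mass cannot separate isomers, and 0.86 doesn't favor one when three others score almost as well.

Run your standard next, in the same batch as the extract and at the same collision energies. I'd want retention times within about 0.1 minute, matching fragments and ratios, and a single symmetrical peak that grows when you spike the extract with a roughly equal amount. A mismatch rules that candidate out. A match supports level 1, provided your method separates the alternatives. Glucosides and galactosides often nearly coelute, so repeat the spike with a shallower gradient or a phenyl column, and ideally buy the closest rival.

Also check the aglycone fragment. In positive mode, m/z 287, 303 and 319 point to kaempferol, quercetin and myricetin respectively. Sugar losses help with composition but rarely establish identity or linkage. Make sure your feature isn't an in-source fragment of a larger coeluting glycoside, since tea contains plenty of triglycosides.

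If it remains ambiguous, report the class, formula, retention time and candidates. That is perfectly respectable in a thesis, and the cultivar difference still stands. Isolation and NMR are only worthwhile if your conclusion depends on the exact isomer.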